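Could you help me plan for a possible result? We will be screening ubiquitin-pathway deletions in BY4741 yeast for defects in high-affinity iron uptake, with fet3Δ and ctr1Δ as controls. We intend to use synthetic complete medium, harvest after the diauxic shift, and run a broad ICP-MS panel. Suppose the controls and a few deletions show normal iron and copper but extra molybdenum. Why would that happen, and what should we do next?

That is a known profile of defective high-affinity iron uptake in post-diauxic laboratory yeast from nutrient-sufficient synthetic medium. Losing Fet3 raises Mo by up to about twofold. Losing Ctr1, which imports the copper this uptake needs, doubles it or more. Neither has to lower iron measurably, so an iron cutoff could discard your best candidates.

The cause is unsettled. A shortage of usable iron is the likely explanation, but Mo might instead respond to poor respiration of any origin. Some mitochondrial, vacuolar ATPase and transcription mutants accumulate it too.

Grow four cultures per strain with 0.52 μM Mo added, and wash four times each in 1 μM EDTA (about pH 8) and deionized water. After biomass and plate normalization, select high Mo, low Fe or low Cu against the collection median at a false discovery rate of 0.05.

Then consider chelator sensitivity, iron-regulon induction, iron or copper rescue, and glycerol growth with and without supplements together. These tests classify the strains without explaining the Mo rise. Put your Mo-only deletions through all of them.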